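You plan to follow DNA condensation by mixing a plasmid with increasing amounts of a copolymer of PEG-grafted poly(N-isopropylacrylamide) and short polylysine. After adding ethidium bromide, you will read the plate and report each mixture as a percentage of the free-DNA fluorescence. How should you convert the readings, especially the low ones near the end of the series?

The usual first move is to subtract one dye-only blank from everything. However, these copolymers can lower ethidium fluorescence by about a quarter without any DNA. If the background also falls in your polyplex wells, that subtraction removes too much and exaggerates condensation.

To check, put dye alone, free DNA plus dye, and DNA-free polymer plus dye at every working concentration on one plate. Subtract each polymer reading from dye alone. Compare this shift with the net free-DNA signal and with the residual signal you intend to report, since a shift that is trivial beside the first can rival the second.

To correct, use the polymer blank at the same concentration as each sample:

Percent fluorescence = 100 × (polyplex − polymer blank) / (free DNA − dye alone).

This is workable, although it has not been shown to be more accurate. Clearly negative values mean that the blank is removing too much.

Keep the dye-only blank if the shift is negligible in both comparisons. If it matters in either, switch to matched blanks.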